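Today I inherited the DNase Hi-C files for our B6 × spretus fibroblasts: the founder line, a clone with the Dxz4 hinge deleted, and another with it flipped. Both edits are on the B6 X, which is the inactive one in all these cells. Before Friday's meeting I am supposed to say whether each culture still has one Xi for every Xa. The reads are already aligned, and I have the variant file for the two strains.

My first instinct is to add up reads per allele, but these reads measure contacts. Cis contacts overcount the Xi, so a balanced culture could appear to contain cells with an extra copy. Could I divide by the founder? Only if the bias were constant, and these edits were designed to change folding. The clones may well be more inflated than the founder. I need trans pairs only.

I'll deduplicate, require MAPQ of 30 or more at both ends, and retain pairs linking different chromosomes, with X–X homolog pairs removed. Each end must earn its allele call from its own variants. After excluding autosomes with plainly unusual allele ratios, I'll divide B6/spretus on the X by B6/spretus from pooled autosomal counts, separately per library.

A value near 1, within the scatter of similarly normalized autosomes, supports balance. I'll also run all pairs, cis, and cis ≥20 kb, since an excess confined to those suggests an artifact.

Validation is thin, and I can't exclude rare abnormal cells. I'll ask for genomic DNA as a cross-check and chromosome spreads for absolute counts.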